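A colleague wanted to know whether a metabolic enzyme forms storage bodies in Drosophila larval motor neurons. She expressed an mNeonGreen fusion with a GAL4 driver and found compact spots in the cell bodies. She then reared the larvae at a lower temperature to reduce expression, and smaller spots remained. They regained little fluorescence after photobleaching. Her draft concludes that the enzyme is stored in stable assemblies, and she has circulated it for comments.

A fluorescent protein that is monomeric in vitro can still aggregate inside a neuron. In C. elegans neuronal cell bodies, mNeonGreen with nothing attached forms foci that are conspicuous when overexpressed, persist faintly at single copy, and recover poorly after bleaching. Each observation in this draft could therefore come from the tag. Cooler rearing leaves the fluorophore unchanged, as would switching termini, and poor recovery cannot separate an aggregate from a genuine stable assembly.

The worm evidence is narrow and does not establish what happens in flies, so she needs two new lines. One should express only mNeonGreen, with the same driver and a matched level, imaged in the same neurons at the same larval stage. She should compare spot size and frequency without saturating the detector. The other should carry the enzyme fused to monomeric EYFP with A206K confirmed, a tag that remains diffuse in worm neurons. Both fusions should be compared at similar, near-native levels.

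The conclusion becomes credible if the spots appear with both fusions, are missing with the tag alone, and agree with antibody staining. Meanwhile, the draft should describe possible tag aggregates.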